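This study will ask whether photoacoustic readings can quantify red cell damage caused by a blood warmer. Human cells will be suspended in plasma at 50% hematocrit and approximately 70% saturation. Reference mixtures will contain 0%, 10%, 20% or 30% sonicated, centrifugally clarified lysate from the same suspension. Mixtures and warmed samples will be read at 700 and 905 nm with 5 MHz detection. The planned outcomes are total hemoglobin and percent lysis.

Reference mixtures. Clarified lysate lowers apparent total hemoglobin, T, approximately in proportion to the volume replaced. We will normalize amplitudes to fluence and gain, solve the two-wavelength absorption equations, and estimate lysate fraction as 1 − T/T0, with T0 from the same suspension unlysed. This estimate often misses a few percent, can err by about ten points at higher fractions, and has not been compared with a standard hemolysis assay.

Prerequisite for warmed samples. Because clarification may remove hemoglobin, that formula could underestimate real damage. Three preparations of freeze-thawed suspension, microscopically confirmed as lysed and with nothing discarded, will be mixed 30:70 with intact suspension. An assay lysing all cells must show hemoglobin equal to the unlysed control. Amplitudes will be compared at matched oxygenation, temperature, stirring and geometry. A 30:70 saline dilution must clearly lower the signal.

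Decision. If unspun lysate also lowers it, we will withdraw T as a hemoglobin outcome and try unspun lysis standards, validated against free hemoglobin in warmed samples. If only saline does, we will retain the hemoglobin calibration up to 30% lysis and quantify damage from supernatant free hemoglobin.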